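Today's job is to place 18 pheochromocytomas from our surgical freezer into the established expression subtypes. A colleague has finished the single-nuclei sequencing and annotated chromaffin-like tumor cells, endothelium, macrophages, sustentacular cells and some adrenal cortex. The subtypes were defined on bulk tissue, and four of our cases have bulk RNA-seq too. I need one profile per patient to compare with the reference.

I will sum raw counts from neoplastic nuclei alone, confirming them by markers and inferred copy number. That excludes the diploid sustentacular cells along with the other normal populations. Adding everything sounds closer to bulk, but recovered nuclei need not mirror each cell type's share of tissue RNA, and abundant cortex or macrophages could pull a case away from its subtype. The all-nuclei sum will serve only as a comparison. Since experience elsewhere is mixed, I should normalize both versions to the reference and test them against our four bulk profiles.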